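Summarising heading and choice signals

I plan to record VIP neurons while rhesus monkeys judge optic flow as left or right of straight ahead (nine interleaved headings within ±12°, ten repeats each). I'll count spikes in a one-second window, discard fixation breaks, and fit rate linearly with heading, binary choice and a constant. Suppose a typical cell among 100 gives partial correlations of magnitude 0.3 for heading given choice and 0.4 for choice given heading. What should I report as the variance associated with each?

Let's start with what partial correlation was built for: measurements with roughly linear relationships, and predictors that vary enough independently to be separated. We need to see whether these neurons and trials have those properties.

Suppose tuning is curved. Choice follows heading in an S-shape, so it could absorb stimulus variance that a straight line misses. But VIP heading tuning is generally broad, and we are sampling only 24°, over which a line is usually a good approximation. With balanced headings and little bias, a symmetric bend or a heading-by-choice interaction is nearly uncorrelated with choice and mostly adds residual variance. To manufacture a partial correlation of 0.4, we would need a pronounced step near straight ahead. That is possible in some cells but unlikely to be typical, and we can check by refitting with heading as a nine-level factor.

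Next, heading and choice are correlated, so could they be inseparable? That would require the monkey to make almost the same choice on every repeat of each heading. Provided the inner headings are near threshold, as is usual in this task, we get both choices for the same stimulus. Ninety trials then give a rough uncertainty of 0.1 on each cell's correlation, which is adequate for summarising 100 cells.

So we square the partial correlations and report that, in a typical cell, heading accounts for 9% of the rate variance left after fitting choice, and choice accounts for 16% of that left after fitting heading. These have different denominators and omit the shared component, so we should not add them to get 25% of total variance. For the total, we give the full model's R² separately. The choice figure describes an association and does not establish that these cells drive the decision.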